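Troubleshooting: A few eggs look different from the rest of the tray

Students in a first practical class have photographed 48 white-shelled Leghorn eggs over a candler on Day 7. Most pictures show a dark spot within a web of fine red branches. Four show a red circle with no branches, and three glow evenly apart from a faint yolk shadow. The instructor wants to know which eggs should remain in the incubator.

Missing vessels can mislead when beginners read photographs of pigmented or spotted eggs, because the shell may hide a living embryo's circulation. In that setting, the sharpness of the air-cell boundary is the better-supported cue. These shells are white, however, and fine vessels show plainly across the tray. The ordinary poultry rule applies.

Keep the eggs with a branching red network around a dark embryo. That is the expected appearance of life on Day 7.

Record the four with a red circle and no network as early deaths. The circle is a blood ring, which forms when circulation fails and blood collects in a band.

Record the three evenly glowing eggs as clears. They are either infertile or died too early to leave visible development. If the distinction matters, open them after removal and examine the germinal disc.

Confirm that all seven were set on the same date as the others, and have the instructor candle them once more. Remove those that look the same, and return the developing eggs to the incubator promptly.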